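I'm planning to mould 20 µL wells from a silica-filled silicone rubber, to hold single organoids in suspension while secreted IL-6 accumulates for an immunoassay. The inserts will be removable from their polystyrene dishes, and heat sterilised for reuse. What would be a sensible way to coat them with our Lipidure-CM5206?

Nothing will link this film chemically to the rubber. Such films probably hold best when applied to a swollen surface, which tightens around them on drying. If yours just rests on top, these small wells could take up IL-6 and make the organoids seem poor secretors.

On ordinary PDMS, Lipidure from ethanol can leave protein adsorption nearly undiminished, whereas 0.5 wt% in 1:9 (v/v) ethanol/chloroform gives blocking that endures heat sterilisation. I suspect your rubber is similar, but its filler could matter.

Take a spare insert out of its dish, since chloroform attacks polystyrene, and dip it briefly in that solution, in glass in a fume hood. Dry until its shape returns and it stops losing weight. Sterilise it, then incubate an IL-6 standard in coated and bare wells for your collection period. Proceed if the coated wells return nearly all of it.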